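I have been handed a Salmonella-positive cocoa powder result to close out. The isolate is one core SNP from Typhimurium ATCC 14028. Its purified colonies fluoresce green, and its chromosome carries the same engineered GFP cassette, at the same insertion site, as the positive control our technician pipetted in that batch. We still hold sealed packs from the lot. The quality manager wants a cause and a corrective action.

This looks like carryover from our positive control. Is there any reason to doubt that reading?

There would be if I had only the core-genome match. Unmarked descendants of 14028 occur in food, animals and water, and can be indistinguishable from stocks by SNP distance. Dismissing one of those could hide a real food source.

Here, however, the isolate carries our control's engineered cassette at the same site. The purified colonies fluoresce, so the marker belongs to the organism and is not stray DNA in the sequencing run. That very control was also pipetted in the same batch. The marker establishes a laboratory origin, and the handling record supplies the route. I have no reason to start tracing cocoa suppliers.

I will record laboratory cross-contamination, invalidate the test and repeat it from a sealed pack under our usual procedure. The decision on the lot will rest on valid testing. For corrective action, we will decontaminate the bench and pipettes, review the other samples in the batch, and handle the positive control separately and last.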